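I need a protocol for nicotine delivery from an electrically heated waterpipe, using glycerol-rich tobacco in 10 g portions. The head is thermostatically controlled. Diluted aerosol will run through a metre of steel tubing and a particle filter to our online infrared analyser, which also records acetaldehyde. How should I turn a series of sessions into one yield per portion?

Uneven heating would be most people's first concern, but the thermostat covers that.

I'm more interested in the fibres and walls standing between sample and measurement. Such materials offer countless places to stick, and what sticks is missing from the answer. Gauze used to take up salmon mucus makes its antibody content read low, probably through binding, so using the same material every time doesn't guarantee recovery.

My filter and tubing could be the gauze, leaving me with an understated delivery. With heated-tobacco sticks, nicotine can dwindle and arrive later over a series, probably absorbed by mounting condensate, even when cigarettes read steadily. For a waterpipe that is only a suspicion, and it might begin within a single session.

I won't throw away early data as conditioning. I'll pilot ten portions from clean lines and a fresh filter, following yield and nicotine's delay behind acetaldehyde from the first puff. If they drift, cleaning should restore them, and air-only puffs may reveal carryover. In that case I'll use only the earliest sessions before the drift, cleaning between runs, or renew the path mid-session if it starts that soon; drift or not, I'll check the yield against pad collection and chromatography, since even a clean filter removes nicotine carried in droplets.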